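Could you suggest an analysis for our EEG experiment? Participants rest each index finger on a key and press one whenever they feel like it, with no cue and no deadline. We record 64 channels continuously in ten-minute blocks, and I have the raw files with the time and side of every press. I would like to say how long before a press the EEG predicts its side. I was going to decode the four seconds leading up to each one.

Slow brain activity remembers its state, so patterns that differ at a keypress also differ for a while beforehand. Your four-second epochs would omit every occasion when those patterns appeared and faded without a press. Accuracy could therefore rise steadily even if the EEG forecasts nothing. It would survive cross-validation and label permutation, because the selected epochs really do differ.

1. Build the main analysis from windows placed at regular times through every wait, without reference to the press. Use only past samples, including when filtering. This matters most.

2. Label each window with the next side pressed. For lead time, also label it left, right or nothing within, say, 0.5, 1, 2 and 4 seconds. Test at natural class frequencies. Never regroup windows by time remaining, which restores the bias.

3. Estimate I = H(R) − H(R|S), where H is entropy, R the outcome and S the EEG. In practice, measure how much the EEG reduces log loss on held-out blocks relative to a model without it. Score side and timing separately.

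4. Cluster the patterns into states and estimate their transition matrix at step Δt. The relaxation time is τ = −Δt/ln|λ|, with λ the eigenvalue of second-largest magnitude. Choose history length by held-out likelihood, and confirm that τ holds across state counts.

5. Simulate these dynamics, letting side-associated states trigger presses only through an independent random gate matched to your press rate. Run your four-second analysis on the output. If it reproduces your curve, the onset is no evidence of an early decision.

Claim prediction only at horizons that succeed in step 3. Some may, particularly if waits are comparable to τ. This plan rests on simple models, is unvalidated on recordings and needs plenty of data, so try it first on simulations as long as your sessions.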